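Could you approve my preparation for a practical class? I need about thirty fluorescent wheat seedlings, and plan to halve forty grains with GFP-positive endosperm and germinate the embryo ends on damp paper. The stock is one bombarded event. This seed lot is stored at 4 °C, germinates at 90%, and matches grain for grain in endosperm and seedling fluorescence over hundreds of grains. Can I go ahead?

You are letting one tissue speak for another, which misleads when both inherit a gene but only one expresses it. With untested bombarded wheat, bright endosperm promises about a tenth too many bright seedlings, and some events deliver none. A constitutive promoter or a 3:1 ratio wouldn't reassure me.

The shortfall arises only where the tissues disagree, though, and yours are known to agree in individual grains of this very event and lot. That is exactly the evidence that justifies sorting on endosperm. Forty grains at 90% germination should give about 36 fluorescent seedlings, so go ahead as written.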